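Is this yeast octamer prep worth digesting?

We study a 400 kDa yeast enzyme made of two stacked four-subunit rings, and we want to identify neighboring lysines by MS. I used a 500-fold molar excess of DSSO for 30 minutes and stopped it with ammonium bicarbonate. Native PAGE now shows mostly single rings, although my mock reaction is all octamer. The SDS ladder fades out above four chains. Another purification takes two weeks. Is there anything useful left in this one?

Possibly all of it. Your gel shows what survived electrophoresis, and DSSO-modified rings could stay stacked in buffer but unstack during the run. That kind of artifact rests on few observations, so don't assume it applies until you have checked.

Put the mock and the DSSO reaction over one size-exclusion column that can tell 400 kDa from 200 and 800 kDa. Match their concentrations and use physiological buffer. Compare against the mock peak, as calibration standards have different shapes.

If your sample elutes with the mock, pool that peak and proceed to digestion, even if it gives single rings on another gel. If you get a real ring peak or aggregates, take just the well-resolved octamer. Spend the two weeks only if there isn't enough. If the mock also unstacks on the column, try analytical ultracentrifugation at your reaction concentration.

As for the ladder, four linked chains show that the chemistry worked. The surfaces between rings may offer little contact or no usable lysines, so finding few links there would not disprove stacking.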